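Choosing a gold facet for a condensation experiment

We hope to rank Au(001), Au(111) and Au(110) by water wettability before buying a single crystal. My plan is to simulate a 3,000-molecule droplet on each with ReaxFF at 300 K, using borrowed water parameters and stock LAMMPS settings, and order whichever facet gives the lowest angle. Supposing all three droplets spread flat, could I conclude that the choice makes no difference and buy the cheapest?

No, not until you know how much charge each droplet carries. Stock inputs generally use EEM charge equilibration. Combine that with water developed for ACKS2 and, on Au(001), the first 100 ps produces strongly positive metal beneath equally negative water. The two cancel in the total charge. That water also spreads flat, possibly through attraction between the charged phases, although the link has not been demonstrated.

Overcharging is established for Au(001) and remains an open question on your other two facets, so start all three with the same precautions.

1. Use water parameters built for ACKS2 and run them with `fix acks2/reaxff`, refreshing charges at each step. On Au(001), this removes all but roughly a fifteenth of the transfer.
2. Use one consistent set of gold–water interactions. One successful recipe keeps existing gold parameters and refits the cross terms against dispersion-corrected DFT adsorption curves spanning several sites and molecular orientations. It keeps the gold close to neutral and gives small, finite angles on all three ideal facets.
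3. Simulate 100 ps per facet, then add up charge for the droplet and for each metal layer.
4. Divide each droplet's charge by 3,000. Around 9 e corresponds to three thousandths of an electron per molecule and is small. Around 150 e corresponds to five hundredths and disqualifies that run until you fix its setup.
5. Extend the passing runs until their shapes settle, and estimate angle uncertainties from time blocks. Each nanosecond will take a few days or so at this size, depending on hardware.

Don't tune the model to match angles measured on air-exposed gold. Those are only upper bounds, and truly clean gold may wet completely.

Base the purchase on the nearly neutral runs. Choose the lowest angle if the gap exceeds the uncertainty, and let price decide if those runs can't separate the facets.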